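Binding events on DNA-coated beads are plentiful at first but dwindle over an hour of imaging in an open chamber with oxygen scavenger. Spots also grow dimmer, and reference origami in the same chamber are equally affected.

The likeliest cause is that your oxygen scavenger is wearing out in the open chamber. Oxygen keeps dissolving from the air, so dyes bleach sooner and reactive oxygen damages the docking strands, giving dimmer spots and fewer events. If you use glucose oxidase, it also produces acid as it works, and the pH can fall substantially within an hour. Since the origami suffer equally, the beads themselves are unlikely to be at fault.

For the next run, make the buffer just before use, fill the chamber completely and seal it with a coverslip, two-component silicone or epoxy. This also stops evaporation from changing the salt concentration. I'd use about 2.5 mM PCA, 10 nM PCD and 1 mM Trolox in your usual salts with 50 mM Tris at pH 8, as this acidifies much less than glucose oxidase. Pyranose oxidase with catalase and glucose is another good choice for long runs.

To confirm the cause, wait until the signal has faded, then refocus and move to an unexposed field. If refocusing alone restores it, the problem was focus drift, and you need the focus lock. If only the new field looks good, the original suffered local photodamage, so lower the laser power as well as sealing. If everywhere is poor, spot some of the old buffer on pH paper and replace it with fresh imaging mix. Recovery points to spent buffer or lost imager, while brightness returning without the event rate in the original field means those docking strands are permanently damaged. If fresh buffer doesn't help anywhere, check that the laser power and TIRF angle are stable.

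If the chamber has to stay open, use a deeper volume, cover it with a lid or mineral oil, and exchange the buffer every 15 to 20 minutes. Plot photons per localization and events per minute against time, both to check the fix and to see how much of your existing data is usable.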